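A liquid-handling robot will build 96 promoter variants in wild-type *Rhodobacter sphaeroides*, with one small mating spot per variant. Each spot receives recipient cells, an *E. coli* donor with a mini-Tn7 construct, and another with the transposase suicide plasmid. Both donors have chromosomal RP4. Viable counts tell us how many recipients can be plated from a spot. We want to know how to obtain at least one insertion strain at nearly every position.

Add a counterselectable RP4 helper strain to every spot, and pre-express tnsABCD in the recipient from a curable pBBR1 plasmid. Plating N recipients at integration frequency f gives Nf expected colonies, so independent events leave a position empty with probability about exp(−Nf). Small spots cap N, so f must rise, and ordinary triparental mating can leave it undetectably low. Integration requires transfer and transposase together. The apparently redundant helper improves recovery for unknown reasons, while pre-expression probably relieves a transposase shortage. Evidence is limited, so measure f first, aim for Nf above five, and cure the plasmid afterward.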